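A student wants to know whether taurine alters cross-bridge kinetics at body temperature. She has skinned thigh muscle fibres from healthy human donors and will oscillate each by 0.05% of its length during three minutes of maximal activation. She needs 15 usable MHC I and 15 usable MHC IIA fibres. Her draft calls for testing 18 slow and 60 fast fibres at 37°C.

**Does she need 60 fast fibres?**

Probably not. Their reputed heat fragility appears to depend on protocol. With proper preparation, expect about 5% exclusions in either type, so cooling is also unnecessary.

**What preparation does this require?**

She should fix both ends with glutaraldehyde, clip onto the fixed regions, activate once at 15°C before warming, and keep length changes tiny.

**How many should she test?**

Rounding up 15/0.95 gives 16 per type, or 18 allowing 12% loss. The evidence comes from one laboratory, so she should track her own exclusions.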